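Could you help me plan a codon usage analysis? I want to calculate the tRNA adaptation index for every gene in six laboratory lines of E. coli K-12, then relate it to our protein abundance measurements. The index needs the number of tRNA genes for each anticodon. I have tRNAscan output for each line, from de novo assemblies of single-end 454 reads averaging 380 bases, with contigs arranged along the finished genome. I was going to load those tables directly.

Take the anticodon copy numbers from the finished K-12 genome. Drafts like yours retain only about half of its 86 tRNA genes, however deep the sequencing. Tandem arrays that break contigs usually disappear entirely, as do most tRNAs in rRNA operons. Some abundant anticodons could therefore score zero, distorting the index in a way that doubling the counts cannot fix. Align each draft to the reference, treat absences at repeat breaks as unresolved, and alter a reference copy number only when reads or PCR support a real change.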